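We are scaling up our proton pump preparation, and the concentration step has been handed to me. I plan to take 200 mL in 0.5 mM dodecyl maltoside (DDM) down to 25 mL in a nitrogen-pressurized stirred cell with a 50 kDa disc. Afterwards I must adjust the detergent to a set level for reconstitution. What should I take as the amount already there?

I could compare micelle mass with the disc's rating, but that works poorly in spin concentrators. There, protein-free 0.5 mM DDM passes a 50 kDa Vivaspin freely yet roughly triples in a 50 kDa Amicon over a four- to fivefold spin. Those patterns belong to the centrifugal devices, so for my cell they are a reason to check. My free DDM could end up anywhere from 0.5 to 4 mM.

I will first concentrate buffer alone eightfold, matching the disc, starting DDM, temperature, pressure and stirring. I can assay feed and retentate by proton NMR against 1 mM DSS, using the one-proton signal at 5.34 ppm, comparing integrals per proton and correcting for dilution.

The retention factor is cf = (final − initial)/(7 × initial). For matching runs, I will try initial × (1 + 7 × cf) as the free concentration, multiply by 25 mL, and add bound detergent, usually under 2 g per gram of protein, in the same units.

Protein or lipid may shift retention, so I will assay the first real batch too and set the top-up from that measurement.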